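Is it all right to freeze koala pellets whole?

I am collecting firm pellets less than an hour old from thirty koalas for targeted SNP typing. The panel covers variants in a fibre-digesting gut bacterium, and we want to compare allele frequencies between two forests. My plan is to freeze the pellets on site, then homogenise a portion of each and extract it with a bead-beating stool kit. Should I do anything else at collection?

Your plan is fine. Freezing pellets for later shaving causes trouble when you need the animal's own genotype, because that depends on recovering scarce host cells from the surface. For that purpose, you would shake the fresh pellet in lysis buffer and freeze the wash. Your panel targets a gut bacterium, whose DNA is found throughout the pellet, so the bulk material is what you want. Freeze the pellets promptly, keep them frozen, then homogenise and bead-beat as intended. Handle both forests' samples identically and include extraction blanks.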